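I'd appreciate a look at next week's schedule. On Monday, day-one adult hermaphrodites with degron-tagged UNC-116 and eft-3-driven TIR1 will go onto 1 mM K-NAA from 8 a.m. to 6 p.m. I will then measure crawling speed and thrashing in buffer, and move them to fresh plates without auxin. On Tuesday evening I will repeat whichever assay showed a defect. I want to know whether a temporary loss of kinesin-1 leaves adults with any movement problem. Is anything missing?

Repeat both assays on Tuesday, whatever Monday shows. With this strain and pulse, crawling is slow at removal while swimming appears unaffected. By the next day, crawling is normal and swimming is strongly impaired. Your schedule would capture only the improvement.

1. Set up age-matched untreated degron worms and pulsed TIR1-only worms too. Wild type alone won't do, since your line swims slightly worse even untreated.
2. At 6 p.m. on Monday, Tuesday and Wednesday, score crawling and thrashing in every group, and collect worms for an UNC-116 blot.
3. If the controls deteriorate, look into ageing, leaky degradation or auxin toxicity first.
4. If only the pulsed degron worms worsen, map onsets in adults over 1–24 hours of continuous auxin, staggering starts so that all are assayed within about an hour.

Late swimming failure could come from prolonged motor shortage or from lasting injury. Suspect injury if it persists once the band is back. If the band is still weak on Wednesday, report a swimming defect under continued partial depletion, and try a shorter pulse or lower dose before making any claim of permanence.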